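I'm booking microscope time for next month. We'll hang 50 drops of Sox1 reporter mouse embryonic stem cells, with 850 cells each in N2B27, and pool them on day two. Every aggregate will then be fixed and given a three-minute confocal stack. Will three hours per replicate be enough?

The booking depends on how many objects will form, and so far you know only how many compartments you'll set up. The ratio between the two depends on culture conditions, so a familiar value may not survive a new pairing of medium and vessel.

Three hours allows for roughly one aggregate per drop. That suits drops with serum and LIF, just as one per well suits N2B27 in round-bottomed plates. But N2B27 drops at your density typically yield multiple aggregates of mixed sizes. You could run out of time, and imaging only the largest 50 would bias the sample.

The multiplier isn't well established, so run a pilot before booking. Photograph about ten intact drops on day two and take the mean count, k. Allow 50 × k × the fraction recovered × three minutes. If k were four and you recovered 80%, you would need eight hours per replicate.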